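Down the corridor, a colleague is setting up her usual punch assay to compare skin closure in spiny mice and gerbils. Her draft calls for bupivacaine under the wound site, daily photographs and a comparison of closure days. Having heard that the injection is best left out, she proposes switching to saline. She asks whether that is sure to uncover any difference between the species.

No, it is not certain, although it is the right default. In laboratory mice, wound-site bupivacaine keeps wounds larger for roughly five days without changing when they finish closing, and it can hide a real difference between genotypes. This is established for transglutaminase 2 comparisons in adult male 129 mice, with results varying between labs. For her species, she should treat masking as a possibility. Identical injections would not protect her, because two groups need not respond equally to a drug.

Her endpoint also needs changing, since closure day would miss an early gap even with saline. She should wound both species concurrently under general anaesthesia, with pain relief agreed with her veterinarian, and divide each coded photograph's wound area by its day 0 value.

Within each species, she should randomise some animals to bupivacaine to check its effect. If the mouse pattern carries over, their wounds will lag early, which would be reason to drop the injection from later assays too. She should base this species comparison on the saline animals' area under the curve for days 0–5.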